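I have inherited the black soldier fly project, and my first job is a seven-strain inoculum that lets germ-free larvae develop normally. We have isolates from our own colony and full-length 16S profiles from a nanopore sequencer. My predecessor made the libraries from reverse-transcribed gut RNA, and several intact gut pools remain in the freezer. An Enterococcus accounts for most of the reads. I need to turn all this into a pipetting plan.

The amount of rRNA in a cell depends on its taxon and growth state. Longer reads cannot change that, and I will be mixing by cell number. These profiles could inflate Enterococcus, understate its neighbours, or even put the wrong genus first. Strains that help at suitable ratios can, at others, leave fewer survivors than no bacteria would. Above all, then, I need a DNA survey.

First, I will extract total DNA from replicate frozen pools with a bead-beating soil kit and sequence 16S. To see how the templates differ here, I can also sequence RNA from those pools and compare leading and rare taxa at equal depth. If money covers only one library each, DNA gets it.

Next, I will match the dominant genera to our isolates. Each share equals that member's mean relative abundance divided by the total for all chosen members. Leaving taxa out raises the leader's share, so I will add members if it lands far above its surveyed range.

Plate counts of the natural feed will set my total dose. I will grow the strains separately, bring them to equal viable density in nutrient-free buffer, and combine volumes according to their shares.

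Then I will compare survival and weight with natural-community and germ-free controls, counting each dish as one replicate. Normal hatching will not reassure me, since eggs can hatch well with a harmful mixture. Survival below the germ-free level would indicate harm.

Finally, I will culture survivors' guts, because the larvae may retain whatever imbalance I give them. If they do poorly, I will try cutting back the dominant strain before replacing anything.

The evidence for this default is thin, and labs report mixed results. DNA also has copy-number and dead-cell biases, so those controls must decide whether my recipe is usable.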